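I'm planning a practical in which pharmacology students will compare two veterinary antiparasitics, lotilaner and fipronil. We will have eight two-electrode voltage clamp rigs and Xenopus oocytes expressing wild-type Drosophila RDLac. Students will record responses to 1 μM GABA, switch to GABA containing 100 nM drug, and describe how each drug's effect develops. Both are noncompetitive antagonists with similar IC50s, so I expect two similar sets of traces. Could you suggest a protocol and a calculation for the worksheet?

Most people would average a few drug responses and calculate one percent inhibition. That would make lotilaner look nearly inactive. Under your conditions it enlarges the first peak by roughly 30% on average, and the second falls about as far below baseline, so the two cancel. Fipronil inhibits from the first pulse. Their similar IC50s describe potency after preincubation, so onset needs its own measurement.

1. Give students oocytes that have never met either drug, and have them clamp at −80 mV.
2. Apply five 30-second pulses of 1 μM GABA at one-minute intervals. The low concentration limits desensitization. Continue only if the last responses are stable and clearly measurable.
3. Apply GABA and 100 nM lotilaner together for at least two pulses, with no preincubation.
4. In separate cells, do the same with 100 nM fipronil and with 100 nM of lotilaner's inactive enantiomer, of known chiral purity. Stay with wild-type receptors, since fipronil barely alters the first peak on resistant A301S/T350M receptors.
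5. For every drug pulse, calculate percent change as 100 × (drug response / that cell's fifth baseline response − 1). Do this for both the peak and the current at 30 seconds.
6. Combine the class data to reach about ten cells per compound, with a separate column for each pulse. The enlargement varies widely between cells, so one rig's trace may mislead.
7. Confirm that fipronil inhibits from pulse one and that the enantiomer averages within about 10% of baseline. A slight enantiomer decline could come from desensitization or traces of active drug.

Have students compare each first peak with the enantiomer's. If it is unchanged or smaller and later peaks are inhibited, they should conclude ordinary onset of block. If it is larger and later peaks are inhibited, they should report the pulses separately, with the initial enhancement beside the IC50.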